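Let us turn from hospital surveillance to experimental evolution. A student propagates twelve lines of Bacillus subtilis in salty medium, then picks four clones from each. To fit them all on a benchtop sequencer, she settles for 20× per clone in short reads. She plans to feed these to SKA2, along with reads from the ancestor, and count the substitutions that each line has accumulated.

Most of us would accept the defaults, and evolution would look misleadingly slow. SKA2 discards k-mers seen fewer than five times, which at this depth includes many real ones. Over half the substitutions can vanish from her alignment. She should run `ska cov` on the reads, shallowest clones included, and find the dip between error counts and genuine counts. Then she should rerun `ska build` with `--min-count` set there, probably at 3. Expect roughly nine SNPs in ten to be found. That estimate comes from simulation, so she should check a few clones by mapping.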